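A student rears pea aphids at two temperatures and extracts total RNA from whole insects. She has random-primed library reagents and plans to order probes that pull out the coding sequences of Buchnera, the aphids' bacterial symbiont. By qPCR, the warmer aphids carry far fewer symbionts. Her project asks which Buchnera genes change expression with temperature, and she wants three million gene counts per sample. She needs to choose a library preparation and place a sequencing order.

A rushed answer would add poly(A) selection because the target is scarce in animal tissue, and would thereby discard most of the messages she wants.

**Question 1. Should she capture directly from total RNA libraries?**

Yes. The concern with total RNA arises when the captured organism is a eukaryote. Multimapping rRNA may then persist, leaving only 20-30% of target reads countable, against roughly half with poly(A) selection first. Her only target is a bacterium, whose messages lack the stable tails that selection requires. The aphid's transcripts are not being measured, so she has no reason to split the RNA.

**Question 2. How should she design the probes and set the depth?**

She should design them from the annotation she will count against, since genes without probes are largely lost. She should screen them against both Buchnera and aphid rRNA, and omit from the counts any supposed coding gene that overlaps rRNA.

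The reads required are desired counts / (target-mapped fraction × coding fraction). For bacteria, 0.9 is a reasonable starting coding fraction. If she provisionally assumes that half the reads will map to Buchnera, she needs 3 million / (0.5 × 0.9), or about 6.7 million reads per sample, plus an allowance for duplicates.

**Question 3. How will she know that this was enough?**

Capture does not perform equally well in every laboratory, so she should first run the sample with the fewest symbionts. She should map it against aphid and Buchnera together and record the target-mapped, coding, multimapping and rRNA fractions. Multimappers must stay in for this check, because removing them can conceal rRNA. She then puts her measured fractions into the formula and sequences the full set. Finally, she subsamples the reads to confirm that the number of detected genes levels off.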